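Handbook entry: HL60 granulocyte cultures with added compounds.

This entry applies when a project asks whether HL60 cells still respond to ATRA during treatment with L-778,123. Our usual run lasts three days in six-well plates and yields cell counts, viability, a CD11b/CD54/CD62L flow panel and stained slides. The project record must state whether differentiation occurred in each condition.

Base the recorded verdict on granulocytic mRNAs. While L-778,123 is present, surface markers, respiratory burst and nuclear segmentation are all suppressed despite an active differentiation program. Several negative assays can therefore support the same wrong answer.

1. Plate four conditions: no treatment, compound alone, ATRA with vehicle, and ATRA with compound. The compound-only well reveals effects unrelated to ATRA, including growth arrest, which must never be scored as differentiation.
2. Plate extra wells of both ATRA conditions. After 24 hours, wash away both agents and add fresh medium, so that surface expression and function can develop. Use 5 µM ATRA, for which one day is enough. With less, check that washed vehicle cells differentiate, and otherwise return ATRA to both wells.
3. Collect RNA and check viability on Day 3. Assay ITGAM, ITGB2 and JAML by RT-qPCR, because transcripts need no transport to the surface. Ideally include ATRA-repressed and unresponsive genes to check specificity.
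4. Validate the reference gene, because differentiation lowers ribosomal gene expression and RNA per cell. Take target Ct minus reference Ct as ΔCt, subtract the untreated ΔCt to give ΔΔCt, and enter 2^(−ΔΔCt).
5. Record "program proceeds" when the panel follows the ATRA control and stands well above both conditions lacking ATRA. Record "blocked" only when induction also fails in viable cells. Judge intermediate values against independent repeats, as there is no validated threshold.
6. Test surface markers and burst in washed and continuously treated wells. Their appearance after washout supplies the functional evidence that RNA lacks. Washout cannot stand alone, since a reversible block would also lift.
7. Log nuclear shape separately, because nuclei remain unlobulated even when function develops.

These expectations rest on one compound in HL60, and disrupted vesicle traffic is an inferred cause. For other compounds, screen by surface CD11b and check negatives by mRNA whenever trafficking might be affected.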